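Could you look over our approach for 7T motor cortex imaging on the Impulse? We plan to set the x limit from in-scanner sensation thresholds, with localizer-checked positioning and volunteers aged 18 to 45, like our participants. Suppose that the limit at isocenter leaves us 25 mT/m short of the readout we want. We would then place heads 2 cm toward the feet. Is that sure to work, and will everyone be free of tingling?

Yes, the shift works on this coil, though it can't promise that nobody will feel anything. The x axis stimulates the nose and forehead, and its threshold climbs about 20 mT/m for each centimeter footward. Your 2 cm gains about 40 mT/m, covering the shortfall with roughly 15 to spare. Individual thresholds differ more than twofold, however, and half of people feel stimulation at the median.

You are right to measure in the scanner, because bench tests and simulations both put this threshold much too high. Use your actual RF coil, and start at deepest insertion. At several rise times, go up by 20 mT/m until the first sensation, then narrow it down in 2 mT/m steps. Repeat at the shifted position. Fit a logistic model with age and axial offset, leaving in those who reach the hardware maximum without feeling anything.

Expect some loss of lower-brain resolution even after distortion correction, which matters little for motor cortex. Adopt the 2 cm shift, confirm the glabella offset on every localizer, and set the limit below the median for your youngest participants at that position.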